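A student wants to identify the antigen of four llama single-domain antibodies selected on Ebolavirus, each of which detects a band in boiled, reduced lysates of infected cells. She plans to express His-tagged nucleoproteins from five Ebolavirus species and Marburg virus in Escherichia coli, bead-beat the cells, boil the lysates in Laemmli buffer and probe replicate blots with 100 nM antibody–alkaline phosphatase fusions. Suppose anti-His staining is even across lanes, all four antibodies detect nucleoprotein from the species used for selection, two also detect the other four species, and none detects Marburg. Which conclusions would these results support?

Boiling in reducing Laemmli buffer unfolds proteins, so an antibody that works on a blot generally recognises a linear stretch of sequence, or a small structure that refolds on the membrane. E. coli supplies each nucleoprotein without any other viral protein, so binding to that band identifies the antigen directly. Even anti-His staining shows that comparable amounts were loaded and transferred, which makes the blank lanes meaningful.

Bacteria do not add mammalian sugars, which could matter if an antibody needed them to bind. However, nucleoprotein is made in the cytosol and does not pass through the secretory pathway, where most glycosylation occurs. More decisively, all four antibodies bind the bacterial protein from the selecting species, so none requires a mammalian sugar. Their failures with other nucleoproteins, made in the same way, are best explained by sequence differences.

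The results therefore support the conclusion that nucleoprotein is the antigen of all four antibodies, and that their epitopes survive or recover from denaturation. Two antibodies recognise epitopes conserved across all five Ebolavirus species and are candidates for detecting the whole genus. The other two recognise more variable epitopes and have a narrower range under these conditions. None cross-reacts detectably with Marburg nucleoprotein at 100 nM, so all four distinguish the two genera in this assay.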